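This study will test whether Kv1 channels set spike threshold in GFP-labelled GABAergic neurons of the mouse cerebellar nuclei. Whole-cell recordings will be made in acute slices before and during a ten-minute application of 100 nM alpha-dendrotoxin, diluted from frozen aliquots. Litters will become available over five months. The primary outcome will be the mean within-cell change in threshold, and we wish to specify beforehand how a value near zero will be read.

Interpretation will depend first on the toxin. Frozen dendrotoxin appears to lose effectiveness over weeks in this preparation, even when supplier instructions are followed. Because the expected shift in putative GABAergic neurons averages only about −1.5 mV, a partial response could pass for none, and a larger sample would retain the bias.

Each record will include days since dissolution. Stock will be replaced at about four weeks, a practical boundary that does not itself certify potency.

With fast synaptic transmission blocked, threshold will be taken from averages of at least 50 spikes per condition. Steady current will hold interspike voltage at its control value.

A weak or absent shift with older or undated stock will trigger a comparison against fresh toxin, preferably from the same lot, in principal neurons, where about −4 mV is typical. Each solution will be applied identically to several cells in interleaved slices. If stored toxin underperforms consistently or is unavailable, we will repeat the key recordings with fresh toxin.

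We will accept a null when the toxin produces a full control response and our confidence interval excludes a meaningful shift.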